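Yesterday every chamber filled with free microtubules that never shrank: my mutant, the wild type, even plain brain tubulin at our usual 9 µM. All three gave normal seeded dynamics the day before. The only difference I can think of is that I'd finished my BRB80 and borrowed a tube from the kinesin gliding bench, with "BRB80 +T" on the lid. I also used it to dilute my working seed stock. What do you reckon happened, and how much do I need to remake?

The "+T" almost certainly means Taxol, which gliding benches routinely add to BRB80 at 10 to 20 µM. It drives nucleation and blocks shrinkage, which explains all three samples. Ask the tube's owner to confirm, then work through what it touched.

1. Make fresh BRB80, and replace any assay mix, blocking solution, antibody dilution or scavenger mix made with the borrowed buffer.
2. Discard tubulin diluted in it, along with yesterday's chambers.
3. Discard the working seed stock, because Taxol binds the seeds and would carry over. Dilute new seeds from the parent stock, or polymerize a new batch if that was exposed too.
4. Keep frozen tubulin, parent seeds and other stocks that never met the buffer or a tip used in it. You shouldn't need to repurify anything.

Before spending more mutant, run one chamber of brain tubulin at 9 µM with the new reagents. Growth only from seeds, at your usual rate and catastrophe frequency, means you're back in business. If free or unusually stable microtubules persist, replace the remaining shared solutions you opened yesterday, since even tens of nanomolar Taxol can dampen dynamics.

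Exclude all of yesterday's data, and freeze a few spare tubes of the new BRB80 for the next time you run out.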